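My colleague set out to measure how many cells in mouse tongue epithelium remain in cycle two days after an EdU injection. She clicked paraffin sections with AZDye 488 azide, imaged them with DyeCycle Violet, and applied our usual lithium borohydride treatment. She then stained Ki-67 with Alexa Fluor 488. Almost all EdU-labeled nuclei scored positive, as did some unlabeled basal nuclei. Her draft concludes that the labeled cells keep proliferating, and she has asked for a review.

Most people would first check that the antibody worked, and the stained EdU-negative nuclei suggest it did. That does not validate the double positives. Borohydride bleaches Alexa Fluor 488 on antibodies, but EdU clicked with AZDye 488 remains bright, even after a second treatment. Her Ki-67 image therefore includes EdU, which drives the overlap toward 100% regardless of biology. It supports neither continued proliferation nor cell-cycle exit.

She should repeat the measurement on adjacent sections as follows.

1. Move Ki-67 to a well-separated channel, such as far-red, and leave green to EdU after the click. This is the change that matters most. If Ki-67 must be green, image it first, bleach with 1 mg/mL lithium borohydride for 15 minutes, verify that it is gone, and click afterward. The reaction still works on treated tissue.
2. Click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Using 2–10 µM azide raises background.
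3. Align rounds on DyeCycle Violet. It also survives, so neither it nor EdU needs reapplying.
4. Photograph the section after every bleach, before adding antibody, at the upcoming round's settings. With a pre-bleach image at those same settings, calculate the residual fraction as (post-bleach intensity − background) / (pre-bleach intensity − background).
5. Carry a neighboring section through everything except the Ki-67 antibody. The proportion of its EdU-positive nuclei exceeding her Ki-67 threshold estimates the false-positive rate.

These controls matter because the persistence is known only qualitatively, from paraffin-embedded mouse tissue, with no established residual fraction or mechanism. She should remove the conclusion from her draft until the new counts are available.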